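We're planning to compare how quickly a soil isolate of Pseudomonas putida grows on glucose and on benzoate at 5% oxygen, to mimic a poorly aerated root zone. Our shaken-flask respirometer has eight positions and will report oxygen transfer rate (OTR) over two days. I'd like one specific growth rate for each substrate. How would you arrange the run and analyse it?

Choose each fitting window from the curve's shape. The tempting window runs from the lag to the plateau, but in Methylococcus capsulatus on oxygen-poor gas, exponential growth ends hours before OTR levels, and that window underestimates the rate. This is known for one strain under one gas mixture, so check whether your isolate does it too.

1. Give each substrate four filling volumes. Align their exponential phases if the lags differ.
2. Calculate each oxygen ceiling as kLa, from a shake-flask correlation, times the saturation concentration at 5% oxygen.
3. See whether fuller flasks slow sooner and settle lower, near those ceilings. That indicates transfer limitation. Rounding alone doesn't show that a nutrient has run short.
4. Most importantly, plot ln(OTR) against time for every flask. Compare the end of its first straight rise with the start of the plateau.

Where the two meet in a sharp corner, fit up to that corner. Where a curved stretch separates them, leave it out, and compare glucose with benzoate using only the straight-rise slopes.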